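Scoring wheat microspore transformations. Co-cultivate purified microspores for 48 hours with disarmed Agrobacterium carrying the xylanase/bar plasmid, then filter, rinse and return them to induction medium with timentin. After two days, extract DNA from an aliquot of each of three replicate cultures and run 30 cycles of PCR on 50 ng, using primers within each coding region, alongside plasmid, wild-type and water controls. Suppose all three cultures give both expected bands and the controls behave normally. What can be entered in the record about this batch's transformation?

Xylanase and bar sequences were detected in all three cultures, but transformation of the microspores is not established. No transformation frequency can be entered.

The likely source of the bands is surviving or dead Agrobacterium. The bacteria attach firmly to plant cell walls, so filtering and rinsing leave many behind, and two days in timentin neither clears them reliably nor destroys their DNA. They carry the very coding regions that the primers recognise. Fifty nanograms of wheat DNA is only about 3,000 haploid genomes, and a few thousand plasmid copies, contributing almost nothing to the measured DNA mass, could give a clear band in 30 cycles. We would therefore expect this result even if no microspore had received T-DNA. Any T-DNA that did enter could also amplify without having integrated.

The controls show that the PCR works, that the reagents are clean and that wheat alone gives no product. None tests for bacterial carryover, and agreement among replicates does not help because all three received the bacteria.

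Continue the cultures, select on bialaphos and test leaves from the regenerated plants. Include PCR for an Agrobacterium chromosomal marker and a vir gene to check for persisting bacteria. Confirm integration by recovering a junction between T-DNA and wheat DNA, by Southern blot or by inheritance in the progeny. Until then, the batch should be listed as co-cultivated, with transformation undetermined.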